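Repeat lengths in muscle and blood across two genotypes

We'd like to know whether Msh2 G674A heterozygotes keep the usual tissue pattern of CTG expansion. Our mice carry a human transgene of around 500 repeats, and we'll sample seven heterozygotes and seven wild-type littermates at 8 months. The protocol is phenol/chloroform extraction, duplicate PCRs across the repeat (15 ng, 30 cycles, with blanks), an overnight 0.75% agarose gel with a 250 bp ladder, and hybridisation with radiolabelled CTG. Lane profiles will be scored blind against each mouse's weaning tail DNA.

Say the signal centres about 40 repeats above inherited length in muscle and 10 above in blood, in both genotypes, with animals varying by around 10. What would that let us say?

Let's convert repeats into distances on the gel. Five hundred CTGs make 1.5 kb, plus the flanking sequence. The muscle shift is 120 bp and the blood shift is 30 bp, so the tissues differ by 90 bp, roughly 5% of the product. Can we see that? On a long overnight run with a ladder, we can locate the centre of a profile to a few tens of base pairs, even where smears overlap. The tissue difference should be measurable, although the small gain in blood is near the limit.

Next, PCR favours shorter alleles, and 15 ng contains a few thousand genomes, so we get a bulk profile that underrepresents rare, very large expansions. That bias would tend to compress the muscle shift, so it is unlikely to manufacture a muscle excess in both genotypes. The repeat probe favours longer products slightly, but an 8% length difference gives too little extra weighting to matter.

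We should also ask whether weaning tail is a fair stand-in for inherited length. Little somatic expansion has accumulated by that age, and any small offset cancels when we compare muscle with blood from the same mouse.

Now we size the result. With a spread of 10 repeats and seven animals, each mean has a standard error of about 4, so a 30-repeat tissue gap is clear. A difference between genotypes within one tissue has a 95% interval of roughly 12 repeats either way.

We can say that G674A heterozygotes keep the usual pattern in these two tissues at eight months, with more expansion in muscle than in blood and no detectable difference from wild type. The data argue against abolition or halving of muscle expansion, and so against a strong dominant-negative effect there. They leave room for modest changes, particularly in blood, and for differences in rare large expansions.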